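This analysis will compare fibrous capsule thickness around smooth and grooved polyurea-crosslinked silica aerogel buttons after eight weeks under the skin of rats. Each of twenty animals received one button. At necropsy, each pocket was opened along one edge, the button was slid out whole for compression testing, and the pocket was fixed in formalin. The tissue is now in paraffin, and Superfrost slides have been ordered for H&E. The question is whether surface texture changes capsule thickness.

**Slide choice.** Coating needs special attention when a section contains this aerogel, because the material readily detaches from Superfrost, silane and poly-L-lysine early in staining. Egg albumin-coated glass is then the preferred starting point. Here, the buttons went for mechanical testing before fixation, so the blocks hold ordinary soft tissue. The Superfrost slides will be used as ordered.

**Procedure.**

1. Code the blocks so that the reader does not receive the group assignments. Note that groove impressions may make masking incomplete.
2. Cut 5 µm sections perpendicular to the capsule wall at three evenly spaced levels, away from the opened edge.
3. Mount, dry, dewax and stain them by the routine H&E protocol, including both groups in every run.
4. Check for folds, tears and oblique cuts, and replace unsuitable sections.
5. On calibrated images, measure from the inner capsule surface to the outer limit of dense fibrous tissue. Use eight regularly spaced positions per section, four on the skin side and four on the deep side.
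6. Omit positions torn during button removal, and report the number omitted in each group.
7. Average the readings to obtain one value per rat, since the animal is the experimental unit.
8. Compare the groups with Welch's t-test. Report the difference in mean thickness with its 95% confidence interval, and plot every animal's value.

**Interpretation.** An empty or collapsed central space is expected because the button was taken out, and it will not be scored. Statements about the condition of the material will come from the retrieved buttons. Cells attached to a button may have left with it at necropsy, so the histological conclusions will be confined to the capsule wall.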